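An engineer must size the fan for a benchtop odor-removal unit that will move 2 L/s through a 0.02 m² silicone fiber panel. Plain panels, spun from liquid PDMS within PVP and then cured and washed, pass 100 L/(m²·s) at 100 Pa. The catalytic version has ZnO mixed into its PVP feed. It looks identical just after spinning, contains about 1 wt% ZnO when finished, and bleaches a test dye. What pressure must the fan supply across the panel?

A quick answer of 100 Pa would wrongly assume that the catalytic panel is as open as the plain one. It may pass almost no air.

Question 1: Why do the reassuring observations fall short?

ZnO spun around uncured silicone can leave fibers that merge into a film once their PVP support dissolves. Normal initial appearance, low residual ZnO and dye bleaching are all compatible with that outcome.

Question 2: How should a usable panel be made?

Establish the network before introducing particles. Collect plain fibers on mesh at 100 °C, cure there for 24 hours, and rinse with ethanol three times. Soak the panel in 0.1–0.35 mg/mL ZnO in isopropanol, providing 4–14% of the membrane's weight, under 365 nm light at 5 mW/cm² for two hours. Rinse and dry it.

Question 3: How is the fan then sized?

The required flux is 2 divided by 0.02, or 100 L/(m²·s). Check several finished panels for fusion, measure the pressure each needs at that flux, and choose a fan that covers the spread.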